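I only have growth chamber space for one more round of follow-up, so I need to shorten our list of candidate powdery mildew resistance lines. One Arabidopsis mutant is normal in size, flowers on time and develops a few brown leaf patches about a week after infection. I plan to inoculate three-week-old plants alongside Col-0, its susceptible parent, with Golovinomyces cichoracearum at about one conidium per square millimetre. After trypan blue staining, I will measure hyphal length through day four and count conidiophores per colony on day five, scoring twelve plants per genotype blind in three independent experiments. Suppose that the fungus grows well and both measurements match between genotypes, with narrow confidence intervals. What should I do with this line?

Matching measurements would tell us that the fungus establishes, spreads and starts making conidiophores normally on this mutant. We could worry that a weak infection or noisy scoring had hidden a difference, but good fungal growth, blind counts and narrow intervals across three experiments dispose of that. Normal size and flowering also make it unlikely that we are comparing plants at different developmental stages.

The timing is harder to set aside. Our last measurement falls on day five, while the brown patches appear around day seven. Powdery mildew needs living epidermal cells to feed its haustoria, and on day five it is only beginning to reproduce. If the patches are infected tissue dying, they would cut off nutrients just as spore production should be climbing. Colonies could therefore be identical on day five and yield very different amounts of conidia by day ten. Resistance in edr1 acts late in this way, in plants that look normal until infection brings on lesions. The patches could instead be damage that does nothing to the fungus, but both explanations predict the same early counts.

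The sparse inoculum adds a related risk. One conidium per square millimetre is useful for separating colonies, but if the host response depends on how many neighbouring cells are attacked, isolated young colonies may provoke little of it. A heavier infection could bring on earlier or wider cell death and reveal protection that this assay would miss.

We should keep the line on the list, because this result would almost certainly leave late resistance untested, even though the patches alone do not prove it exists. In the remaining round, we should carry mutant and Col-0 plants on to about day ten, scoring visible mildew and conidia per unit leaf area, and include a heavily inoculated set of each. If sporulation still matches after the patches have formed, we can drop the line with reasonable confidence.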